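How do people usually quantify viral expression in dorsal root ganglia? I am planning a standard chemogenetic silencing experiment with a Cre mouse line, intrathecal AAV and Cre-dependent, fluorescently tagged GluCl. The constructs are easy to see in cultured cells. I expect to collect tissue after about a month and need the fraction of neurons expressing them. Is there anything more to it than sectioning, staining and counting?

That fraction is produced by measuring each neuron's signal and deciding whether it exceeds background, so it is only reliable when the two can be told apart. After intrathecal delivery, tagged GluCl can be too faint for this even with antibodies, however good it looks in culture. The likely outcome is a low, unstable count.

Make RNAscope or a similar amplified hybridisation assay your main readout. Cut fixed cryosections under RNase-free conditions, probe for the fluorescent tag's transcript, and add a neuronal marker. Verify the RNA with a positive-control probe. On parallel sections treated and imaged identically, use a negative-control probe and calculate threshold = mean background + 2 × SD. Your answer is the number of neurons over threshold divided by the number examined, ideally 300 or more per mouse.

Include virus-injected Cre-negative animals from the start. They reveal Cre-independent expression, which neither a control probe nor an uninjected mouse can show.

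The concern about staining comes from one lab's unquantified experience. Antibodies are reasonable if your own pilot shows distinct positives that agree with hybridisation on neighbouring sections.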